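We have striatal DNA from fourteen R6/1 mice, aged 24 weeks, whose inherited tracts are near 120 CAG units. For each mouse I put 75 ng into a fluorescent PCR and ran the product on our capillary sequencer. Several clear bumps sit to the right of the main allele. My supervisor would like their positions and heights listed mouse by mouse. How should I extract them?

Most people would run a peak finder on the fourteen traces. However, such bumps move and change height when the same DNA is amplified again, perhaps because few of the roughly 10,000 added copies get amplified. Go back to the DNA and start with three to five separate PCRs for every mouse. Reinjecting an old product tests only the instrument. Match bumps across reactions, list their mean positions and heights with standard deviations and detection counts, and flag inconsistent ones. Evidence for this variability is limited, but your replicates will show its size.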